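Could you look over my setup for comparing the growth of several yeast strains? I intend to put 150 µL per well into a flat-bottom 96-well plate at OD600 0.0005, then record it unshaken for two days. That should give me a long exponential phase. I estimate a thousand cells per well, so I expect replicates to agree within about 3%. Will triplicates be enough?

Raise the inoculum before settling on replicates. Your 3% covers cell numbers only. Sparse yeast settle and form separate microcolonies, and because the reader samples part of the floor, colony placement makes the curves diverge. Start log-phase cells near a spectrophotometer OD600 of 0.01 in 200 µL, still unshaken, so that they form a continuous lawn. These values are starting points, so try several densities with four or more wells apiece. Look underneath after a day, and adopt the lowest density with both even coverage and overlapping curves.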